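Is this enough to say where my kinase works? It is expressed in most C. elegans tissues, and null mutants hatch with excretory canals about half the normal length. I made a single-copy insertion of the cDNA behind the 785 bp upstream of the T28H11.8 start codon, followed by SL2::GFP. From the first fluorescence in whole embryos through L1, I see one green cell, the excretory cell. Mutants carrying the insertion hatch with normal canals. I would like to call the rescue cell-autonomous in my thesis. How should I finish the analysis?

The promoter you chose settles the usual worry. That T28H11.8 fragment gives detectable expression only in the excretory cell from the threefold embryo onward, and you have seen the same pattern from your own insertion during the period that matters. You can read the rescue in the ordinary way.

Doubts arise when a hatching phenotype is rescued using pgp-12 or glt-3. Although those promoters are described as excretory-specific, their reporters also appear in other embryonic tissues, and canal outgrowth begins in the embryo. Rescue might then come from another cell. The remedy is to use a cleaner driver checked at that stage, which describes your experiment already. The late onset of T28H11.8 would have complicated a negative result, but your construct evidently supplies the kinase in time.

Finish it as you would any rescue experiment.

1. Grow wild type, the null and the null carrying the insertion under the same conditions, and confirm their genotypes.
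2. Collect larvae within the same short interval after hatching, because canals continue to extend during L1.
3. Visualize canals with the same marker in every strain, and measure their length relative to body length while blind to genotype.
4. Repeat on separate days, plot individual animals, and compare rescued larvae with both mutants and wild type, giving effect sizes and confidence intervals.
5. Put the embryo and L1 expression images beside the graph, and specify the promoter fragment in your methods.

You could write, "Expression in the excretory cell was sufficient to restore canal length, indicating that the kinase acts cell-autonomously in canal outgrowth." Say that GFP was detected only in that cell, since imaging always has a detection limit. You do not need a second promoter or a degron strain to support this claim.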